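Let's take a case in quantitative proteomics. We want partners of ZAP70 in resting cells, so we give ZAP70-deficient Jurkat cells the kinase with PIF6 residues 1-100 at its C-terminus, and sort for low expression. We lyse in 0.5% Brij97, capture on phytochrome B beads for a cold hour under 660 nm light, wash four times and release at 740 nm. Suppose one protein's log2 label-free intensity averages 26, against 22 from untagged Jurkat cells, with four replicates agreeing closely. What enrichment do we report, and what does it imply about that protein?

The difference is 26 minus 22, or four log2 units, which corresponds to a 16-fold ratio of geometric mean intensities. Check that the 22 comes from measured values. If it was imputed because the protein was missing from the controls, the enrichment can still be real, but its size depends on the imputation.

Could the tag make ZAP70 an unrepresentative bait? It would have to unfold the kinase or disturb its autoinhibition enough to create new associations. A 100-residue extension at the C-terminus leaves the N-terminal tandem SH2 domains intact, and ZAP70 generally tolerates larger fusions such as GFP there. Sorting for low expression also limits overexpression artefacts. I think this is unlikely to explain your hit, and restored calcium flux after receptor stimulation would readily confirm function in your deficient line.

The other question is whether the protein arrives independently of ZAP70. Anything that binds the beads or phytochrome, or leaks off during illumination, should also appear with untagged lysate, and changing only the wavelength leaves most sticky proteins behind. That background is a poor explanation for a consistent 16-fold difference. The control doesn't cover binding to PIF6 itself or abundance differences between the two lines, but the latter would need to be very large, and nothing here points to either. A GFP-PIF6 pull-down would be a reasonable follow-up, particularly if the hit is a chaperone.

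Report about 16-fold enrichment over the untagged control, or a log2 difference of 4, with the adjusted significance from your full analysis. The protein is a strong candidate partner of ZAP70 in resting Jurkat cells, with an association that survives mild detergent and four washes. It may bind directly or through a larger complex, and the ratio does not measure affinity or stoichiometry or show that it is a substrate.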